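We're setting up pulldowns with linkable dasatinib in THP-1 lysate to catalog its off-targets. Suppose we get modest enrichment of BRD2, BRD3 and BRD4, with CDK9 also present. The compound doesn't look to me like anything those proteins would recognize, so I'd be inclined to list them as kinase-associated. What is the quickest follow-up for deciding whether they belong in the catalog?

Most people would add free dasatinib, but that removes targets and passengers together. Appearance won't decide it either, since lacking an obvious acetyl-lysine mimic doesn't exclude binding. LY294002 beads capture these proteins from HL60 extracts and bind BRD4 directly, whereas dasatinib's weaker enrichment is less certain and its route unsettled. Compare blank beads with dasatinib beads given vehicle, saturating JQ1 or MgATP. Direct binding is supported if above-background BET proteins leave only with JQ1 and CDK9 leaves only with MgATP. Meanwhile, catalog all three as putative direct binders, without excluding indirect capture.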